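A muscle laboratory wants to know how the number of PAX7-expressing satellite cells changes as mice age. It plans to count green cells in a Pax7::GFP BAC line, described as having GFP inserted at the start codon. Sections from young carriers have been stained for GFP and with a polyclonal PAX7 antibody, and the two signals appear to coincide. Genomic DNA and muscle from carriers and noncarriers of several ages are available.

**1. Can the laboratory now treat GFP counts as counts of PAX7-expressing cells?**

It cannot yet. Despite its description, the construct may retain native coding sequence in frame with GFP. If the antibody binds that fragment, green cells will stain whether or not they make their own PAX7. A reporter that stayed on in the wrong cells could then conceal a real loss with age while appearing perfectly accurate.

**2. How can the laboratory find out what the antibody is detecting?**

It should compare single confocal planes from carriers and noncarriers. PAX7 is nuclear, so cytoplasmic staining that traces GFP only in carriers is a warning. Imaging again at higher gain may reveal dim native staining in cells that lack GFP.

Next, it should amplify the junction with primers in the 5′ untranslated region and GFP, sequence and translate the product, and compare any retained residues with the immunogen. Any fusion should be expressed in cells lacking PAX7 and stained. Signal that follows the fusion shows recognition, provided that controls with plain GFP and without anti-GFP exclude bleed-through and secondary cross-reactivity.

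**3. If the antibody binds a fusion, how can the aging question be answered?**

The original overlap must be set aside. Using an independent satellite cell marker such as M-cadherin, the laboratory should stain for marker and PAX7 in noncarriers, and marker and GFP in age-matched carriers. In each group, composition is the number of double-positive cells divided by all PAX7-positive or GFP-positive cells. Coverage is the same number divided by all marker-positive cells.

Both fractions should agree between groups at the ages of interest and across postnatal growth, when the native pattern changes. Agreement supports using GFP to count the population. Claims about individual cells would need a further readout, such as an antibody against a region missing from the fusion.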